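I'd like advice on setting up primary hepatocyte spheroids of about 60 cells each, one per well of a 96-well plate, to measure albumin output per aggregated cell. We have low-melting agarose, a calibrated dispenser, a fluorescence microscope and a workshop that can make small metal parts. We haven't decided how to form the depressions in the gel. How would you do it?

Whatever forms the depression also makes the surface that has to funnel your sample to one spot. Withdrawing a solid tool can tear a weak material, and a torn funnel keeps some of what is poured in. Hepatocytes snagged like this would be counted as aggregated, inflating your denominator, and any albumin they released would be credited to the spheroid.

Although agarose is non-adhesive, demolded walls can trap a tenth to a half of the cells, most for days, and polished or coated tools do little better. The figures are tentative, but 60 seeded means at most 60 collected.

I would shape the gel with air. Put 100 µL of 1.5% agarose at 40 °C in each well. Center a flat-tipped needle of 260 µm bore 3 mm above it, and blow filtered 25 °C air at about 10 L/min for 30 seconds. Adjust flow and height together until a cavity forms without oscillating. Cells should reach the bottom in roughly five minutes. Image the whole wall in several wells per batch, and use the delivered count only if essentially none remain there.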